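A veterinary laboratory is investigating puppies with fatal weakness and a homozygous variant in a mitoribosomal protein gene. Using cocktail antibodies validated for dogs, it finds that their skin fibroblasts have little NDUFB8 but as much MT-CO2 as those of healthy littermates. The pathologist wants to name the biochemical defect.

Activity equals the number of assembled enzymes multiplied by their turnover rate. A denaturing blot instead counts assembled plus unassembled copies of one subunit. Normal MT-CO2 therefore fixes neither factor, and it can accompany complex IV deficiency even when mitoribosomes are defective.

It follows that the laboratory must measure activity directly and blot another subunit, nuclear-encoded COX4, separately. Activity below the healthy canine range adds complex IV to the diagnosis. Excluding it requires normal activity and several normal subunits. The supporting evidence is sparse and human, so COX4 alone cannot decide.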